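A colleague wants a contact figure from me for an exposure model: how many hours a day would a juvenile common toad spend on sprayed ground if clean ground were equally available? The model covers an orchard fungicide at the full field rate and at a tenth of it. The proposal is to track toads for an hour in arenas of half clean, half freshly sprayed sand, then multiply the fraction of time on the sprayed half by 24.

That multiplication assumes the first hour represents the day. For avoided formulations it doesn't. Toads spend about half of that hour on the spray, but typically a quarter or less of the whole day. I could hand over twelve hours of contact when the answer is six or fewer, and the hour's confidence interval wouldn't warn me.

Nor can I just halve the figure. Some formulations show no avoidance over a day, and avoidance isn't detected at a tenth of the field rate. Each rate needs its own measurement.

After checking untreated arenas for side bias, I'll record for 24 hours, using infrared at night. The model needs a group mean, and hourly positions give that within about one percentage point of continuous tracking. For each toad I'll take treated / (treated + clean) positions, omitting the boundary strip, and multiply by 24 to approximate daily contact hours.

I'll send the mean and the individual spread from those full-day records, marked as applying to sand, since the pattern isn't established on natural soil.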